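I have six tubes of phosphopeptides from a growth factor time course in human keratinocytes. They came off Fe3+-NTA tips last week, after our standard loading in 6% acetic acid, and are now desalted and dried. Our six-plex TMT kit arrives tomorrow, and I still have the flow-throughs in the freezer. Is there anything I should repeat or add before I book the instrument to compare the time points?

How well a phosphopeptide is captured depends on its chemical form at the moment of loading. Those already tagged with TMT can slip past Fe3+-NTA in 6% acetic acid, which is why labeled pools call for 0.5% acid and their own recovery check. Your kit has not arrived, so yours were captured untagged, and tomorrow's reaction cannot affect that. You need not repeat anything or rework the flow-throughs. Dissolve the peptides in your labeling buffer, check the pH, label, quench, pool and desalt, then run the time course as planned.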